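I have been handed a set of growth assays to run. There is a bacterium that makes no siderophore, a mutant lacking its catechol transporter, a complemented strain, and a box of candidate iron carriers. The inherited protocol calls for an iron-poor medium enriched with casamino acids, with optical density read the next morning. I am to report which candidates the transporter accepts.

Everything rests on the wells with no candidate, so what is actually in them? Casamino acids are a hydrolysate, and they can include catechol-like iron carriers. If ours do, the parent will grow unaided, good candidates will look useless, and the mutant will look sickly. I cannot count on Chelex to remove an organic ligand.

I will start with the unsupplemented medium and add purified amino acids only if growth is poor even with iron. That replacement is a precaution I must validate. The evidence for the effect is also limited to staphylococci, so I want to see how our strains behave.

My first plate will have washed parent and mutant, with and without supplement, each with and without 20 µM FeCl₃. A supplement-dependent parent advantage that iron erases would suggest a hidden carrier, which I would confirm with the complemented strain.

I can screen once both strains struggle unaided, both grow with iron, and a known catechol rescues only the parent. A hit will be a blank-corrected OD gain over untreated wells that shrinks in the mutant and returns on complementation.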